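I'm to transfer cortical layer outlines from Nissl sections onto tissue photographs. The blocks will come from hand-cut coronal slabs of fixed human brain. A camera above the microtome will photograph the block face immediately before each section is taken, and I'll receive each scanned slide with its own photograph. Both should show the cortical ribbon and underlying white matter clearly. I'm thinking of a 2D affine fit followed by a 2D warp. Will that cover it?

The question is whether any anatomy in one image lies at a different depth from the other. It does when a hand-cut slab is matched to an MRI of the uncut brain. There the face generally corresponds to a curved surface in the volume, and the fit has to finish with in-plane and through-plane displacements optimized together.

Here, though, the camera records the very surface that becomes the section. Whatever shape the original slab had, both images contain the same tissue. What separates them is rotation, scale, and the compression or stretching from sectioning and mounting. All of that can be described in two dimensions, and the photograph has no depth to search anyway.

So my steps are these:

1. I'll pair each slide with its photograph and confirm that it is the right way around.
2. I'll remove both backgrounds and mask tears and folds, so that damage doesn't pull on the fit.
3. I'll convert the images to grayscale and bring them to a common resolution.
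4. I'll set a rough position by hand and refine rotation and translation. Since stained and unstained tissue look different, I'll compare local structure using modality independent neighborhood descriptors.
5. I'll fit the 2D affine transformation to absorb overall shrinkage and shear.
6. I'll add a smooth in-plane warp on evenly spread control points for the local distortion. The tissue edge and gray-white boundary give it features to follow.
7. After each fit, I'll overlay the section's gray-white boundary on the photograph, and I'll check the warp's Jacobian for implausible stretching.

That is all these pairs need. I'll go ahead with the 2D affine fit and in-plane warp, and carry the layer outlines across with the combined transformation.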